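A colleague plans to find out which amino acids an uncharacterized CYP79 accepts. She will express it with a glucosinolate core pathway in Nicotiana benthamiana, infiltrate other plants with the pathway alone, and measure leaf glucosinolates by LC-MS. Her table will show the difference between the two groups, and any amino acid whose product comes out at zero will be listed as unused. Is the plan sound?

The subtraction could erase a minor activity. Background glucosinolates in these leaves can vanish when an active CYP79 is added, so a signal matching the pathway-only control could be all host or all enzyme. She should add a second control, an active CYP79 that does not use the amino acid in question, keeping downstream strains and doses identical. Her table should name the co-expressed pathway and show unsubtracted values beside both controls. Wherever a product merely matches the background, she should write "unresolved" instead of "unused".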